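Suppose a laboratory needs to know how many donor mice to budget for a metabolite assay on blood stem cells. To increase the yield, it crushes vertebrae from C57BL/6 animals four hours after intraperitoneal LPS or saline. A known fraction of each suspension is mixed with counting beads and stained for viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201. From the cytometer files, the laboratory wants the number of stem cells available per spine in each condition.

Begin with how an event reaches the final plot. Let a preparation contain N stem cells, of which a fraction f is stained. If b of B added beads are recorded, the instrument has sampled b/B of the tube. The expected stem cell events are E = N × f × b/B, which gives:

N = (E/b) × B/f.

Now demand CD201 positivity, which a fraction p of those cells shows. The calculation returns N × p, and therefore:

Apparent LPS-to-saline ratio = true ratio × p(LPS)/p(saline).

The last factor cancels only when treatment leaves CD201 alone. LPS suppresses it substantially within four hours, so the factor falls well below one. A factor of one half would make the laboratory budget twice the treated donors it needs, and beads cannot correct that.

E must therefore come from a definition that holds at this time: live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets. Measure p within that population against a fluorescence-minus-one control and present it as its own result.

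This definition's stability is only thinly documented. Verify it for vertebrae and your dose with a short time course, watching totals, Sca-1 and c-Kit.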